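A treatment tested only against its absence collects credit for whatever any similar intrusion would do. When the polarity protein Dachsous is expressed locally in fly larvae lacking it, distant cells turn slightly, suggesting a relayed signal. Similar shifts arise, for unknown reasons, without the partner protein that signalling requires.

In jellyfish embryos, a graft with one gene suppressed may reorient surrounding cells, apparently revealing that gene's function. Poorly integrated control grafts can also do this, probably by straining the tissue or changing adhesion.

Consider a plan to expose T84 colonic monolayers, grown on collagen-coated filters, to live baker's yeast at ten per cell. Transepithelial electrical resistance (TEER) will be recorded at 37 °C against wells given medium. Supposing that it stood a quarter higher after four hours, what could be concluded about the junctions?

Like the transgene and the graft, the yeast bring more than the activity under study, and medium reproduces none of it. On Caco-2 monolayers, live yeasts raise TEER nonspecifically for around six hours, possibly as they settle and multiply, and this can conceal opening junctions. In T84 cells that is a suspicion, but enough to leave both tightening and integrity unproven.

To check, compare 0.1 and 10 yeast per cell and include an unrelated harmless species. A dose-dependent rise shared across species would suggest a nonspecific effect. Such controls supply no established correction, so judge the barrier by flux. Add 1 mg/mL Lucifer Yellow apically with the yeast and follow basal fluorescence hourly from the start for at least seven hours. Real tightening should reduce dye accumulation relative to untreated wells.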